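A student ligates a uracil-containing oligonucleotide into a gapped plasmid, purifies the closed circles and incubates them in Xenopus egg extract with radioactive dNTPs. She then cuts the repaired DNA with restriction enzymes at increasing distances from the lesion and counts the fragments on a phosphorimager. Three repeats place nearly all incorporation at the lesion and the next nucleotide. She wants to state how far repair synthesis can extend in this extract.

**1. What would a quick answer of "two nucleotides" get wrong?**

It would credit the enzymes with a limit that may come from the substrate. Ligation produces relaxed circles, which largely hide longer patches in egg extract, whatever the detector. On negatively supercoiled DNA, longer patches can be the majority, despite the extract's topoisomerases.

**2. What should she do next?**

She should split the preparation, incubate half with DNA gyrase and ATP for about three hours at 37°C, and mock-treat the remainder. After phenol extraction and precipitation, she should confirm supercoiling on a chloroquine or intercalator-free gel. She then maps incorporation in both forms side by side, leaving the lesion uncut and checking that repair is complete. The evidence for this effect is limited, so her own comparison matters.

**3. What else belongs in her answer?**

She should test a downstream sequence with less GC, which can lengthen patches, and count the upstream fragments, because egg extract often replaces a nucleotide or two there. Each result should state topology, sequence and extract concentration.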